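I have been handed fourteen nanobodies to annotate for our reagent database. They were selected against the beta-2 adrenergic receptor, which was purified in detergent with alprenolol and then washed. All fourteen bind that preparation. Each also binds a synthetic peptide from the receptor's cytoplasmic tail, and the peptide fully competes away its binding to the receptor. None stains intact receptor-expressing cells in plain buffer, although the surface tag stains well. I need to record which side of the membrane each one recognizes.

The usual approach is to call a clone intracellular when it binds purified receptor but fails on intact cells, and its flaw is that some extracellular binders behave the same way. A nanobody reaching into the drug pocket may need a bound ligand to hold on to cells, often the one used in purification, even though it bound the washed protein in detergent. If these epitopes were unknown, I would restain with vehicle, alprenolol, an agonist, and two other antagonists, keeping each ligand saturating throughout.

But I have direct evidence of where these clones bind. Every one recognizes the tail peptide, which has no drug pocket, and the competition shows that the same site accounts for binding to the whole receptor. That site lies inside the cell, and no added ligand will expose it on an intact membrane.

The ordinary reading is therefore right, and I do not need a ligand panel. I will enter all fourteen as intracellular and run our routine stain on permeabilized cells, with receptor-negative controls, to see which make useful reagents.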